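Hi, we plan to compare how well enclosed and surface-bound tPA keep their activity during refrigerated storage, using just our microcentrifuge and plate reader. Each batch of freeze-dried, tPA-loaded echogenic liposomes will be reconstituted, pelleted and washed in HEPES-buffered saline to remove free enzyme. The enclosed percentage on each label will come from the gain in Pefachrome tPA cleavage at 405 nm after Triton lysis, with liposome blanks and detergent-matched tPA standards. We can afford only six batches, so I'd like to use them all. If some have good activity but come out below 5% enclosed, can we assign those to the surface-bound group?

A small gain after Triton shows that the substrate could already reach nearly all the active enzyme. That places the enzyme on the surface only if the membranes kept the substrate out before lysis.

Triton can alter tPA activity and clears liposome turbidity, but your detergent-matched standards and liposome blanks cover those effects. Washing makes free enzyme an unlikely source of most of the signal. Gas-containing liposomes may pellet poorly, but that chiefly affects recovery, and good activity shows that you have retained useful material.

Freeze-drying is harder to set aside. Besides preserving the preparation, it disrupts bilayers, and echogenic formulations are usually dried with mannitol, whose poor membrane protection is thought to help create the defects that trap air. Pefachrome tPA is only several hundred daltons, whereas tPA is around 65 kDa. An imperfectly resealed vesicle could therefore retain its enzyme through every wash while admitting substrate freely. It would show good activity and almost no gain on lysis, exactly like a vesicle coated with tPA. Labs have had mixed results on whether small substrates actually reach enclosed tPA this way. I can't tell how well your membranes reseal, but your rule would preferentially put the leakiest batches in the surface-bound group, and the storage comparison could then reflect membrane damage instead of enzyme location.

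You can distinguish these cases with your existing equipment by using a probe too large to cross small defects. Treat an unlysed aliquot of each batch with excess active PAI-1, a protein inhibitor of roughly 45 kDa, alongside an aliquot lysed first to confirm complete inhibition. Exposed tPA should be inhibited, while activity that survives only in the unlysed sample indicates sheltered enzyme.

Keep all six batches, but don't assign any on the 5% threshold alone, because the risk of mislabelling enclosed tPA is too high. Count a low-gain batch as surface-bound only if PAI-1 also removes nearly all its activity without lysis.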